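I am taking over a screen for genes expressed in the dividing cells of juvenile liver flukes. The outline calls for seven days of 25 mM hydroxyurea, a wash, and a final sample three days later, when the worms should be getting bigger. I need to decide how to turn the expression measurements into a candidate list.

The only sign of recovery in this outline is size. In *Fasciola hepatica* juveniles on this schedule, growth picks up while EdU-positive nuclei remain scarce, so my final sample could contain very little division. The cells might be dead, or merely stalled and still carrying their transcripts. I can't safely insist on either a rebound or a lasting fall.

I'll begin with undrugged worms, with and without 50% chicken serum. Serum should raise *nanos* and *ago-2*, the presumed neoblast markers, at four days, and give several times more labelled nuclei after a week in EdU. It's a serviceable screen, though I can't claim it beats the drug. Because serum affects growth generally, hits must overlap in situ with a 24-hour EdU pulse, kept short to limit labelling of differentiated progeny.

For any hydroxyurea arm, I'll check pulse labelling and both markers against same-age controls at washout and three and seven days on. Rebound goes into my filter only if labelling and markers both come back.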